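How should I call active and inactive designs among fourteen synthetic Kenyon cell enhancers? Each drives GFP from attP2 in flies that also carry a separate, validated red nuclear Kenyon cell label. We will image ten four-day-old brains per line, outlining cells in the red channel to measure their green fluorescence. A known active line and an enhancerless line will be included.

Autofluorescence is the obvious concern, but your enhancerless line measures it. You also intend to interpret an absence of signal, which can mislead when nothing shows that the source is present. A line with missing or altered Kenyon cells can then pass for one with an inactive enhancer.

That mistake requires the cells to go unverified. Yours are picked out by an independent genetic label, so every green measurement comes from a cell whose presence and identity are already confirmed.

Score them in the ordinary way, with no additional marker stain. Keep imaging settings constant and set the threshold from the enhancerless brains. Call lines above it active, and report the others as having no detectable activity in labelled Kenyon cells at four days, giving brain counts.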